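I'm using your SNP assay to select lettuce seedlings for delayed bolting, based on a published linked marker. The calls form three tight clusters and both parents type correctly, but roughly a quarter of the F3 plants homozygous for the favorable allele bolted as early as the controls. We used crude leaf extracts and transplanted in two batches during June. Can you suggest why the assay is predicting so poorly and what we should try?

Most likely the assay is reading the SNP correctly, but the SNP is an imperfect predictor in your cross. Tight clusters and correct parental calls make crude extracts an unlikely cause. Recombination may have separated the marker from the bolting gene, other bolting loci may be segregating, or June heat and long days may have overridden the delay.

First, sort the early bolters by F2 family and transplant batch. Concentration in particular families points to recombination or other loci, while concentration in one batch suggests heat or transplant stress. Compare days to bolting among genotypes within each batch, since a useful allele can shift the average while leaving plenty of overlap.

Next, resample about a dozen early and a dozen late plants, typing this SNP to exclude mix-ups, plus polymorphic markers on either side of the published locus. If the early plants are recombinants, switch to selecting with both flanking markers. If the groups match, background or environment is likelier, so use the SNP for initial selection only if it shows an average delay.

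Meanwhile, save seed from your latest bolters. Testing those families in replicated summer plots alongside both parents, all transplanted on one day, will keep selection moving either way.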